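Read hastily, a low Speilberg score would tell me that a vaccine had left a trout unharmed. But the scale mainly grades abdominal adhesions, and counts pigment only at its top grades. A fish with pigment spots or a belly full of fluid, but no adhesions, passes as healthy.

My other reading was on screening T cell receptor chains by whether the cells multiply on meeting a tumour. Some rejected chains support killing perfectly well. Division possibly needs extra stimulation that the tumour doesn't give. In both cases, the thing sought gets recorded only if something else happens too.

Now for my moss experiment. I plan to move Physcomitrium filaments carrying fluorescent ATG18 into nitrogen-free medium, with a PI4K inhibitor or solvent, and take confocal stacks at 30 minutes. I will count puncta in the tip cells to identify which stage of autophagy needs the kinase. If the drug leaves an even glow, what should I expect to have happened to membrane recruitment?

My count also depends on a further event, since bound molecules must gather densely enough to outshine the cytoplasm. Recruitment corresponds to the trout's injury or the T cell's killing, and the punctum to the adhesion or the division. ATG18 on many minute, stalled membranes would probably escape me, and I would call a failure of expansion a failure of recruitment.

So I can't assume that recruitment will have fallen. In Arabidopsis, early autophagy proteins can turn diffuse and yet stay in the membrane fraction, or even increase there. Moss needs its own check before I name a stage.

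I'll homogenize filaments given the same dose and timing in cold, detergent-free sucrose buffer, clear them, and pellet membranes at 137,000 × g for 20 minutes. I'll blot lysate, supernatant and pellet for ATG18 and ATG5, normalizing pellets to a membrane marker, and resolve lipidated ATG8 separately on a urea gel. If the early proteins stay while lipidation drops, I'll provisionally put the block after membrane association.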